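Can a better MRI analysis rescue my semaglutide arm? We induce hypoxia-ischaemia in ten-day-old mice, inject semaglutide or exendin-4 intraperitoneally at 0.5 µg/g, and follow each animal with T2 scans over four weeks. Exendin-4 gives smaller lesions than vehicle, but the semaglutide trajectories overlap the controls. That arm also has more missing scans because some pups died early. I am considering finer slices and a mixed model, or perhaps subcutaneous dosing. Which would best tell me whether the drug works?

Check blood glucose before buying more scanner time. In injured pups, that dose of semaglutide can produce hypoglycaemia within half an hour that lasts at least a day, while exendin-4 leaves glucose normal. Low glucose worsens brain injury, so your scans may accurately show protection and harm cancelling out. Finer slices cannot separate them, and a mixed model cannot recover the lesions of pups that were never scanned. Subcutaneous dosing acts more slowly but can still cause hypoglycaemia.

Start with injured pups from all three arms, measuring glucose before injection and 30 minutes, 2 hours and 24 hours afterwards. Sample before any scan anaesthesia, which can shift the readings. Healthy pups are no substitute.

List deaths by arm as well. If you assign dead pups the worst outcome, show a survivors-only analysis beside it, remembering that survivors are a selected group.

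If glucose drops, give oral glucose at 2 mg/g, measure again and supplement further as needed. Then titrate each drug on its own. Semaglutide is long-acting, so begin with single injections between about 0.1 and 0.5 µg/g. A reasonable candidate is 0.25 µg/g with glucose. You want smaller lesions, normal glucose and no extra deaths.

Next, image six groups: vehicle, 0.5 µg/g and your lower dose, each with and without glucose. If supplementation makes the original dose outperform vehicle plus glucose, that supports masking. Changing dose and glucose together would leave you unsure which helped.

Record temperatures after pups rejoin the dam, since drug-induced cooling could inflate the benefit. Before blaming penetration, assay brain cAMP at 30 minutes in separate pups. It is an indirect marker, but both drugs can raise it that quickly.

The evidence is thin, covering one strain treated immediately after injury, so regard hypoglycaemia as probable until your controls test it. If your readings are normal, move on to exposure, timing and power.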